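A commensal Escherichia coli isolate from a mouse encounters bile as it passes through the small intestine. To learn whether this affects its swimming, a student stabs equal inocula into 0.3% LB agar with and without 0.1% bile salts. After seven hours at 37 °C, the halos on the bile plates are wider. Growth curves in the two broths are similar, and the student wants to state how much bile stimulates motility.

These plates cannot establish stimulation. Even 0.1% bile salts can soften 0.3% agar, so unchanged cells may spread farther. Evidence for this is qualitative, so check your preparation by comparing how far identical beads sink in uninoculated gels.

To give both groups the same gel, grow cells to mid-log phase with and without bile, wash gently, and immediately stab identical bile-free plates. Measure early. A response may fade after washing, so equal halos do not exclude one. Filming cells kept in broth with and without bile tests swimming during exposure.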